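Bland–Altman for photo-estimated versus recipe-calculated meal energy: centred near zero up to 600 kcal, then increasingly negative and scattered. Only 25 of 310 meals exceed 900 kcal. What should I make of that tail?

The tail most likely reflects real underestimation of large meals, with error growing with meal size. Twenty-five meals can show that direction, especially as the trend starts at 600 kcal, but cannot give precise limits of agreement.

The likeliest cause is underestimated portions, since piled food and deep bowls hide volume. Next is hidden energy from oil and sauces. The recipe values could also be too high, through wrong serving counts, cooking fat left in the pan or a mistyped ingredient weight. Mistyped weights would explain a few extreme points better than a steady drift.

To separate these, review the 25 meals, checking that ingredient weights are plausible and sum to the meal total, and compare estimated with actual weights where available. Low estimated weights point to portions, which a second camera angle should help. Correct weights with low energy point to composition, so check the recipes, then add a prompt about fats. Check too whether one repeated dish dominates.

Replot using log ratios, with the mean of both methods on the horizontal axis, since plotting against the recipe value alone can create a negative slope. If the band is level and even, report percentage limits. If it still bends, use regression-based limits, or give bias with confidence intervals below 600, from 600 to 900 and above 900 kcal.

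Keep the tail in the analysis. If you find a clear recording error, check all 310 recipes and report results with both original and corrected values. If large meals matter for your intended use, collect another 30 to 50 varied ones before fitting a correction.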